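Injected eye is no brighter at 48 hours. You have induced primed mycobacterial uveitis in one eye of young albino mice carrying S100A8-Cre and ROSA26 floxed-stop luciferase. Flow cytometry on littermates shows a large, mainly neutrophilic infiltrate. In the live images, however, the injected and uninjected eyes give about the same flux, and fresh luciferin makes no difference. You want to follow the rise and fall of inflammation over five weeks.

The usual practice is to match the driver to the dominant cell, but abundance does not ensure visibility in an intact mouse. S100A8-Cre can give false negatives here. Skin emission may obscure the eye, or neutrophil products may impair luciferase, though neither explanation is established.

1. Switch to LysM-Cre, which is more likely to separate the eyes. Expect contrast to peak around day 2 and fade within about five weeks. It reports myeloid cells broadly, so quantify neutrophils separately.
2. Dilate with phenylephrine, mask the snout and ears, and start imaging ten minutes after luciferin. Take the mean of three or four exposures, initially three minutes each.
3. Report (injected eye flux − uninjected eye flux) / scalp fur flux, all from that day. Surrounding tissue is too bright and changeable for raw comparisons with baseline.
4. Validate in a few animals first, since the ranking is not widely tested. Scores should surpass baseline and shams and mirror cytometry.

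In your existing mice, image dissected globes free of periocular tissue. Contrast emerging after dissection suggests that neighbouring tissue concealed it.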